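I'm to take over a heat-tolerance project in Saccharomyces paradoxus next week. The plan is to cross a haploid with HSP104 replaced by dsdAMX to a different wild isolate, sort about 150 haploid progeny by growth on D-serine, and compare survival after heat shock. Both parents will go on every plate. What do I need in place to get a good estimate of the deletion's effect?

My whole comparison depends on putting each strain in the right group. In S. cerevisiae progeny, this marker can be misread more often than antibiotic markers, at roughly one call in ten or worse. The evidence is just one cross at one locus, in a different species from mine, so I'll measure the agreement myself.

Could the parents reassure me? They cover only two of the many genotypes on the plate. An even split wouldn't settle it either, since false positives and false negatives can cancel. Meanwhile, with balanced alleles and a random, symmetric error rate e, my estimate would be multiplied by about 1 − 2e.

I'll therefore run PCR for both alleles on the parents and a varied set of progeny, 20 that grow and 20 that don't. A clean result puts the error rate below about 7.5% at 95% confidence, and I'll extend the sample if I need a tighter bound. One confirmed disagreement means I review the medium and type every strain before comparing survival.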